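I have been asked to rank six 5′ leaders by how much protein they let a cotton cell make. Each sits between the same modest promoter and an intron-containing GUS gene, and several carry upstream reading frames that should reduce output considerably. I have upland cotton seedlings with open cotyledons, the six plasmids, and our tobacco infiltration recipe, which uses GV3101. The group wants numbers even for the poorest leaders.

GV3101 in cotton catches my eye, because it could leave my poorest leaders indistinguishable from background. I will put all six, plus a promoterless control for subtraction, into LBA4404. I can expect roughly ten times the signal of GV3101 and four times that of EHA105. Those ratios rest on little evidence, so I will pilot a weak leader first. LBA4404 also provokes more wound-responsive transcription, as does Silwet L-77. If stress could distort the ranking, I will instead use EHA105 with 0.01% Tween 20 throughout.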